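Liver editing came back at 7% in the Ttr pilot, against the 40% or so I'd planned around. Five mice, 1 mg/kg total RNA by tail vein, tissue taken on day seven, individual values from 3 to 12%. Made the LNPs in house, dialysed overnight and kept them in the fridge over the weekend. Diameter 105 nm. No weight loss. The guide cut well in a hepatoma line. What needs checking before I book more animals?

I'd check the particles first, particularly encapsulation and mRNA integrity. A diameter of 105 nm is somewhat large for hepatocyte delivery, and could reflect poor mixing or fusion during dialysis and storage.

Run RiboGreen with and without Triton on any leftovers, alongside a fresh prep measured before and after a weekend in the fridge. Aim for over 85% encapsulation, 70 to 90 nm and a PDI below 0.2. Recalculate the dose from encapsulated RNA, since dosing on input ignores losses. If fresh particles are poor, check mixing speed, lipid stocks and the pH 4 buffer. If only stored ones are, dose within a day. Run extracted RNA on a fragment analyser too.

Next, check the guide's chemistry. Unmodified or lightly modified guides can work in culture and disappoint in mice, so use a heavily modified sgRNA, about 1:1 by weight with modified, low-dsRNA Cas9 mRNA.

Missed injections are less likely with all five low. If you saved serum, a TTR ELISA will cross-check the sequencing, though dilution by non-hepatocyte DNA won't explain this gap.

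Then book a small study with fresh particles at 1 and 2 mg/kg, three mice each, plus your RNA in a proven commercial liver LNP. If only that works, change your formulation. If everything fails, suspect the RNA.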